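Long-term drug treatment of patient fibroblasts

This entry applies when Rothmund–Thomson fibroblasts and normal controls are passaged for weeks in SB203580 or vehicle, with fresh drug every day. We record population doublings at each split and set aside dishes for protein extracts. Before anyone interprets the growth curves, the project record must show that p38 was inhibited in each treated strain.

1. Lyse matched vehicle and drug dishes of every strain while they are young and dividing, because senescence can move p38 activation in either direction.
2. Give priority to a total MK2 blot, since p38 phosphorylates MK2 directly. The customary marker, phospho-HSP27 (Ser82), lies a step further on and is shared with other kinases. It can stay strong in inhibited patient cells while fading in controls.
3. Spread out the 45–50 kDa region and use a loading control that runs elsewhere, so that nothing hides the two MK2 bands.
4. Require a doublet with vehicle. Its upper member is activated MK2, and you cannot score the loss of a band that was never visible.
5. Record inhibition when the drug lane keeps only the lower band. If both remain, inspect the drug and feeding log, because MK2 is still being activated.
6. Never add more drug just to clear phospho-HSP27. Evidence for its persistence is limited to very few strains, so test it beside MK2 in yours and trust it only where they agree.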